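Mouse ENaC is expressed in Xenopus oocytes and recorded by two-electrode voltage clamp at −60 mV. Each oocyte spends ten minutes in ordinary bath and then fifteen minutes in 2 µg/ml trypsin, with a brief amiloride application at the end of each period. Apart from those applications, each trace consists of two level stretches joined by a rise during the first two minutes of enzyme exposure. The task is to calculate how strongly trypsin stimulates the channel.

The level stretches on both sides of the rise determine the analysis. Plateau readings become misleading when the current drifts without enzyme or declines after activation. Both happen in native mouse late connecting tubules and early collecting ducts, where current runs up spontaneously and the response to 20 µg/ml trypsin usually peaks within 3–5 minutes. Such recordings need repeated amiloride cycles, a fixed early reading, and subtraction of the mean ratio from mock-treated cells. These oocytes have a stationary baseline and a sustained response, so the ordinary plateau-to-baseline ratio is appropriate.

1. Average the current over a short window just before the first amiloride application. Use the same window length for all oocytes.
2. Average the current once that block is complete. Subtract it from the unblocked value to obtain the baseline amiloride-sensitive current, ΔI(before).
3. Repeat both measurements at the application that ends the trypsin period to obtain ΔI(after). Using this second blocked value keeps any change in leak out of the result.
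4. Calculate the fold stimulation for each oocyte as F = ΔI(after)/ΔI(before). The percentage increase is 100 × (F − 1). No drift term needs to be subtracted.
5. Plot the individual ratios and summarize them with a confidence interval, stating how many oocytes and donor batches contributed.
6. Report both absolute currents alongside the ratios, because a small starting current makes F noisy.

A value of F reliably above one indicates that the membrane carried trypsin-activatable ENaC current. It does not give the fraction of channels that were incompletely cleaved, since the gain in activity per channel is unknown. If the protease, its concentration, or the preparation is later changed, inspect the new time course before applying the same calculation.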